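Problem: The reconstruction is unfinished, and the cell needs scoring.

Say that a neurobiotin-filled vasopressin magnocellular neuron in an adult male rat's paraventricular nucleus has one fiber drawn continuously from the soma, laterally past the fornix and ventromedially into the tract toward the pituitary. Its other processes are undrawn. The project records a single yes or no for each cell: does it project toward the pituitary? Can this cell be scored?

Solution: Yes. One unbroken trace along that route establishes the projection.

The remaining processes matter when you count origins, measure dendrites or map all of a cell's targets. These neurons can have several axon-like processes, so for those purposes it is misleading to treat everything beyond the first axon as dendrite. Your score requires just one fiber heading toward the pituitary, and nothing about the others could overturn it. Save the existing drawing, enter "yes," and move to the next cell.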